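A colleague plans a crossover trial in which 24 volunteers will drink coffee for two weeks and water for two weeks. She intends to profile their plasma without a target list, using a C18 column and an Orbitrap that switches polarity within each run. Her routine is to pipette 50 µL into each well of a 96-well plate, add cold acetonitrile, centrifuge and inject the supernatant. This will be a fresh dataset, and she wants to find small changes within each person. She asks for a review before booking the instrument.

The design is sound, but the extraction needs one more addition. Acetonitrile alone gives weaker, more variable measurements than it does on plasma first brought to 1% formic acid. Pairing does not cancel that scatter, because each visit's sample is extracted separately. Acid pretreatment raises average signal in both of the polarities she will record and improves reproducibility, chiefly for positive ions. She will detect slightly fewer features, which is a fair price when the goal is to measure small differences.

The acid has to go in early. Adding it to the collected supernatants would tighten replicates somewhat but would leave the signal no higher. There is also nothing to gain by going above 1%.

She should dispense 5.6 µL of 10% aqueous formic acid into each 50 µL aliquot, mix, and only then add the acetonitrile. Both reagents should cross the plate in the same order and at the same pace, so that contact time is equal. I approve the plan with that step applied to every well, including blanks and pooled controls.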